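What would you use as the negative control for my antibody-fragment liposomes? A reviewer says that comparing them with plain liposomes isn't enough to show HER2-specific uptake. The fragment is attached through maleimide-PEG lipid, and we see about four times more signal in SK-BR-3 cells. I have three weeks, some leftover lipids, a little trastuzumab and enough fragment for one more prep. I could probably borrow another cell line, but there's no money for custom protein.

I would use your own targeted liposomes on SK-BR-3 cells with HER2 blocked, backed up by a HER2-negative cell line. The ideal control particle carries an irrelevant fragment of the same format, but these two together usually answer the concern without new protein.

1. Block the receptor. Preincubate with trastuzumab at 50 to 100 µg/mL for 30 minutes and keep it present during uptake, using ordinary human IgG as the comparison. A 96-well plate needs only 5 to 10 µg per well. This works only if the epitopes overlap, so if your fragment binds elsewhere or you are unsure, reserve some free fragment and compete with that at 50-fold or greater molar excess, capping any free thiol first.

2. Borrow a negative line. MDA-MB-468 is best, while MCF-7 will do as a HER2-low alternative. Confirm expression by staining, and compare the ratio of targeted to control signal within each line, since baseline uptake differs.

3. Make linker-matched liposomes. Split one maleimide-PEG batch, couple the fragment to half, and quench both halves with about 1 mM cysteine before purifying. This matters because leftover maleimide can react with cell surface thiols and raise uptake by itself. Couple promptly at pH 6.5 to 7, as maleimide hydrolyses, and check size and fluorescence per lipid.

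Spend the first week on the prep and a blocking pilot, and the second on three independent flow cytometry runs, leaving the third spare. Use your original dose, with one to two hours at 37 °C. Specificity is convincing if blocking brings the signal close to the capped control and the fourfold advantage largely disappears in the negative line.

If blocking is only partial, lower the liposome dose and try an hour at 4 °C, since multivalent particles are hard to outcompete. If you cannot get another line, HER2 siRNA against a scrambled control is a good fallback, provided someone has it to spare.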